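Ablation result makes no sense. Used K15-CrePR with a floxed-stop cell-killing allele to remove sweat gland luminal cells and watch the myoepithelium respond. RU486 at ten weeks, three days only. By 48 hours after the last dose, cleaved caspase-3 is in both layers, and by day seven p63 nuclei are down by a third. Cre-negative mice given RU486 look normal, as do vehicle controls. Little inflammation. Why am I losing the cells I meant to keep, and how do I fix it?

Most likely you're killing myoepithelial cells directly, since K15-CrePR appears luminal-selective in pups but hits both layers in adults, even with short pulses. Simultaneous death fits, and your controls don't test specificity. Secondary death after luminal collapse is the runner-up.

This age effect may not hold everywhere, so give K15-CrePR;Ai14 mice without the killing allele your regimen, scoring tdTomato against K8 and p63/SMA at 48 hours and day seven.

If myoepithelium labels substantially, induce on postnatal days 5 to 9, checking specificity again. Your allele would kill during gland development, so substitute a Cre-dependent diphtheria toxin receptor and give toxin at ten weeks. Otherwise, switch to reporter-validated K8-CreER or K18-CreER, using low-dose 4-hydroxytamoxifen on the paw to limit gut and liver damage.

If labeling is luminal-only, try one dose for gentler ablation and sample at 12, 24 and 48 hours, expecting luminal death first. Count SMA-positive cells too, since stressed survivors may downregulate p63.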